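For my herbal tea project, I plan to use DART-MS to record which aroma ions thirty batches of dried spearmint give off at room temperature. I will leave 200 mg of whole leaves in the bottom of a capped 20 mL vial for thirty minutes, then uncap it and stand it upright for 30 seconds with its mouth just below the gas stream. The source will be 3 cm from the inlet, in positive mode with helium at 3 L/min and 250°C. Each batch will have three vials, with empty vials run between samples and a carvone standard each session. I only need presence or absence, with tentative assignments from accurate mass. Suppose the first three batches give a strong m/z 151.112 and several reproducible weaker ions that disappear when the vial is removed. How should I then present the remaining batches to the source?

A strong ion at m/z 151.112 is what you would hope for from spearmint, since it fits protonated carvone. The weaker ions tell us more about your arrangement, though. My worry with an upright vial would have been that too little vapour leaves the mouth, or that the helium sweeps past without collecting it, so that you see only the dominant compound. Several reproducible minor ions would show that enough is reaching the inlet.

Could they be coming from something else? Compounds in the room air should persist when you take the vial away, and these disappear. Anything from the glass or cap should also show up with your empty vials, as should carvone lingering from the previous sample. You already have the means to recognise both.

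Then there is the 250°C gas. If the leaves were in it, you would drive off heavier compounds and perhaps make some breakdown products. But they sit at the bottom of the vial, several centimetres below the stream, for only thirty seconds, so I expect little warming. What you sample should mostly be the vapour that built up during the half hour on the bench. That favours the volatile constituents over everything else in the leaf, which is just what you want when asking what the tea gives off at room temperature. Grinding the leaves, warming them or holding them in the stream would probably give more peaks, but would answer a different question.

The vapour will thin out after uncapping, and whole leaves will vary in how many oil glands are broken, so intensities may wander. That would matter if you were comparing concentrations. For presence or absence, three vials per batch should reveal the borderline ions, and the carvone standard will show whether the instrument is having a poor day. Accurate mass cannot separate carvone from isomers such as thymol, but you are already calling the assignments tentative.

So if the first three look like that, I am confident the method is doing its job. Present the remaining twenty-seven batches exactly the same way.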